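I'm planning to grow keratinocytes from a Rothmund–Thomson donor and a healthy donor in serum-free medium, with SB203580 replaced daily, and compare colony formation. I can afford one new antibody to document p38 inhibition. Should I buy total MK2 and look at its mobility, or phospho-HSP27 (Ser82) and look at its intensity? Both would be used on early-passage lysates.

Your options differ in their distance from the drug's target. A protein that an enzyme modifies directly reports on it fairly closely. A mark made further down, which several enzymes can supply, may survive the loss of any one of them, and whether it does can vary between donors.

MK2 is the direct substrate of p38, while Ser82 of HSP27 is a target that MK2 shares with other kinases. Should that site stay phosphorylated in your patient's cells, you would call them poorly inhibited, and might dismiss a real difference in colony formation as a dosing problem.

Fibroblasts from this syndrome can behave just so, for unknown reasons. SB203580 abolishes their activated MK2 yet leaves phospho-HSP27 intact, although it lowers that signal in normal fibroblasts. The evidence is slight, and keratinocytes may differ, so for your cells this is only a suspicion. Settling it would take both blots under your own dosing schedule.

With one antibody, buy total MK2. Run paired vehicle and drug lysates from cycling cultures of each donor, spreading out the 45–50 kDa region. Since this is a different cell type, try anisomycin at 30 μM for 45 minutes to locate the activated band, and check that phosphatase collapses it. A vehicle lane with no doublet is inconclusive. Where there is one, score inhibition by the upper band vanishing while the lower remains.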